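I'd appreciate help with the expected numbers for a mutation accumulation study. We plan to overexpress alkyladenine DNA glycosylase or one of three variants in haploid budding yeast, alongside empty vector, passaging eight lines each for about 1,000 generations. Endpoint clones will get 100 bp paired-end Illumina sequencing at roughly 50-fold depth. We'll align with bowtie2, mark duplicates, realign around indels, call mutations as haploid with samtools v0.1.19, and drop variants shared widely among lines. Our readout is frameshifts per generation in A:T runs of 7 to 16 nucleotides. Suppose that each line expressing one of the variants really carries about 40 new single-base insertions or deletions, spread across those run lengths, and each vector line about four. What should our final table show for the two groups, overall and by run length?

With complete detection, you would get 0.04 frameshifts per generation in the variant lines and 0.004 in vector lines, or about 320 and 32 events across eight lines each. The step your controls cannot check is whether real indels get called. Good coverage and a quiet vector group look the same whether sensitivity is high or poor.

That matters because samtools 0.1.19 explicitly discounts homopolymer indels as likely slippage. With the default coefficient, the quality of a read's evidence for a single-base indel is capped at about 100 divided by run length. That is Q14 at 7 nucleotides, Q10 at 10 and Q6 at 16, equivalent to assumed error rates of about 4%, 10% and 25%. Depth helps less than you would hope, since the model treats repeated errors as correlated and only reads spanning the run are informative. Real PCR slippage also mixes the read lengths increasingly in longer runs. True mutations will therefore tend to receive weak or reference calls across much of your target range.

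The shared-variant filter could remove independent hits at the same site, but with tens of thousands of eligible runs and 40 events per line, widespread recurrence should be rare. It is a smaller loss, mainly at long runs that are miscalled in many lines.

I would expect your table to fall well short of 40 and four per line. Recovery should be best around 7 to 8 nucleotides and decline steeply, with few or no calls by roughly 13 to 16. The exact loss depends on your thresholds and the run-length distribution. The variant should still exceed vector, perhaps near tenfold if their length distributions match, but vector lines may show only zero to two events, and long runs will look falsely stable. Instead, genotype each run from its distribution of lengths in spanning reads, compared with the same locus in the other lines, and measure recovery by length using simulated indels with realistic stutter.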